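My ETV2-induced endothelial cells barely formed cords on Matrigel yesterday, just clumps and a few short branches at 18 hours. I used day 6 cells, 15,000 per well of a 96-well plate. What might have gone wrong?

My first suspect is the cells, since day 6 cultures can be immature or contain unconverted cells that clump. Your seeding number is reasonable.

- Check CD31/CD144, purify if below about 85%, and allow three to five more days in endothelial medium with VEGF.
- Thin or uneven gel also prevents cords. Use 50 µL of undiluted Matrigel per well, ideally around 10 mg/mL, set for 30 minutes at 37°C.
- Cords may have formed and collapsed by 18 hours. Seed single cells in EGM-2 with 50 ng/mL VEGF and image at 4, 6 and 8 hours.

Run HUVECs alongside next time. If they also fail, replace the Matrigel. If only your cells fail despite good purity, try a fibrin gel with fibroblasts, which better tests vessel formation.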